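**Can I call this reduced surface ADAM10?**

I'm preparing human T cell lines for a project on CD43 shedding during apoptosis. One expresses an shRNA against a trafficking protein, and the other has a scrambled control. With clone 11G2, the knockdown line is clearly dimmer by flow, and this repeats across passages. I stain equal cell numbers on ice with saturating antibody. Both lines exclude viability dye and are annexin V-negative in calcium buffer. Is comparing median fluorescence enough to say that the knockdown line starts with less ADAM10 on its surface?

**Best answer**

Neither line binds annexin V, and for this clone that is the deciding detail. Yes, you can read the dimmer staining as less surface ADAM10.

The trouble with 11G2 comes when samples differ in outer-leaflet phosphatidylserine. Apoptotic T cells can look almost negative despite shedding more ADAM10 substrate, most likely because the lipid holds the disintegrin domain down where the antibody cannot get at it. Your lines aren't exposing that lipid, so this mechanism doesn't explain their difference.

Carry on with the normal calculation. Gate viable singlets, keep the detector settings identical, and subtract each line's own background from its median. Then divide the corrected knockdown value by the corrected scrambled value. Do that separately for each passage and show the variation. There is no reason here to add surface biotinylation or buy another clone.

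Revisit the choice of antibody when you begin inducing death, since 11G2 alone won't tell you how abundance compares between live and apoptotic cells. For the baseline comparison you describe, it does the job.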